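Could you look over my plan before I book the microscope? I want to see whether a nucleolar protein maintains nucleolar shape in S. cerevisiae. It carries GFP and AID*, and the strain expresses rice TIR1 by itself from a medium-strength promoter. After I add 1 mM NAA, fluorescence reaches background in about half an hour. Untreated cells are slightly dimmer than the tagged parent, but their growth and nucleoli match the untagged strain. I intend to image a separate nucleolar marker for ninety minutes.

Your receptor is plain TIR1, with nothing fused to it, and that suits this schedule. Timing becomes a concern when a budding yeast strain carries Skp1-TIR1. Although tethering sounds as though it should help the ligase assemble, it can stretch nuclear clearance from tens of minutes to a couple of hours. You have no such fusion, and you have already seen your protein disappear in time, so go ahead.

1. Grow the cells to early log phase and take untreated images to establish the starting shape.
2. Split the culture, giving one half 1 mM NAA and the other half the same volume of solvent.
3. Image every few minutes through the first half hour, then continue to ninety minutes, so that you can relate shape changes to protein loss.
4. Give the tagged parent NAA too, to reveal any effect of the chemical itself.

Some dimming before induction is expected with plain TIR1. Report it, but since the untreated nucleoli look normal, it gives you no reason to rebuild the strain.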